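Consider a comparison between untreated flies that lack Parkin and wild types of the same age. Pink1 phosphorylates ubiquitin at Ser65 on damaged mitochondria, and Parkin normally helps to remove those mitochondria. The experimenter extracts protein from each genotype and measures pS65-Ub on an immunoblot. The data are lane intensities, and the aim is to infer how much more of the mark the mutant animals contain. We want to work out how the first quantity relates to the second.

A hasty blot of isolated mitochondria would suggest that losing Parkin barely changes pS65-Ub, when the increase is actually large. The reason follows from tracking what reaches the tube.

Let H be the amount of mark on ordinary mitochondria and D the amount on swollen, disrupted ones. If a preparation recovers fractions h and d of these pools, then:

Recovered mark = hH + dD.

Young wild types have little of either pool, while mutants have a large D, mainly in muscle. Taking H as similar in both, the recovered difference is approximately dD. When d is small, the genotypes look alike despite the accumulation.

Clearing at 800–1,000 × g and pelleting at 10,000 × g appears to make d small. Enlarged organelles could settle too early and fragments too late, but neither route is proven and d is unmeasured. ATP5A is depleted from these organelles, so it mostly reports h and supplies no correction.

The solution is to make recovery independent of organelle shape by dissolving the membranes of the entire animal first.

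1. Match ages, for example with 2–3-day-old males, because the mark accumulates over time.
2. Immerse 5–20 flies in 180 µL of cold 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS, containing protease and phosphatase inhibitors.
3. Disrupt with 1.4 mm ceramic beads in three 10-second pulses, cooling in between, and allow 10 minutes on ice.
4. Centrifuge at 21,000 × g for 5 minutes. Recentrifuge 90 µL of supernatant for 10 minutes at the same force and retain 50 µL.
5. Immunoblot 30 µg in LDS buffer, normalising to stained total protein and excluding bands also present in Pink1 nulls.

The argument can be checked directly. For each genotype, blot total lysate alongside every pellet and supernatant, including the usual waste. Trust a fraction only if it retains the difference found in the total.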